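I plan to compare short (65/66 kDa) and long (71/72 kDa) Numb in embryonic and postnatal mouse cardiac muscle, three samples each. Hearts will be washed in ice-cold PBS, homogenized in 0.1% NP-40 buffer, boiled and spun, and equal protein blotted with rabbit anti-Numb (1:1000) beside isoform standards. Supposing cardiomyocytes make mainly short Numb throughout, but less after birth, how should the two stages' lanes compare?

Let's start with whose protein ends up in each lane. A heart contains fibroblasts, endothelium and blood as well as cardiomyocytes, and those cells could contribute long Numb. To overturn our prediction, they would have to supply a large share of the total Numb. Although they are numerous after birth, cardiomyocytes provide most of the protein at both stages, and washing removes much of the blood. We might see a faint upper band, but a switch in the dominant isoform is unlikely.

Next we consider recovery. Mild NP-40 alone can leave myofibril-associated protein behind, and boiling without SDS can precipitate protein that we then spin away. Provided the boiling step is in SDS sample buffer before the spin, as is usual, both losses should be small. We should make that explicit in the protocol and can check a pellet once. Equal loading then gives us Numb per unit protein, so the postnatal accumulation of contractile protein would reinforce the decline, and we shouldn't read its size as a per-cell change.

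We should therefore see a dominant band beside the 65/66 kDa standard at both stages, stronger in the embryonic lanes and weaker in the postnatal ones. The 71/72 kDa band should be faint or absent in both, with no shift from short to long. Our standards should distinguish the two size classes, although the members of each pair will probably run together.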